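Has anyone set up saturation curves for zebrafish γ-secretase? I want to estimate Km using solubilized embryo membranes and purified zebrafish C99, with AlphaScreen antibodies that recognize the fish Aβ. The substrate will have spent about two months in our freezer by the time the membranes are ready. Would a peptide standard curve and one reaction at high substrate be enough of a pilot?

Pilot the lowest concentration too. In a human C99 AlphaScreen assay, frozen substrate reportedly gives erratic low-end signals despite high saturating activity, so both your controls could miss the trouble. Whether fish C99 does this needs testing.

Run your lowest concentration in triplicate with inhibitor blanks. Read three twofold dilutions within the linear range, against standards with equal C99. Replicates should agree, and concentration multiplied by dilution factor should stay constant within their error. If so, proceed, making one comparison with fresh substrate before publishing Km. If not, purify again and use the protein immediately.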